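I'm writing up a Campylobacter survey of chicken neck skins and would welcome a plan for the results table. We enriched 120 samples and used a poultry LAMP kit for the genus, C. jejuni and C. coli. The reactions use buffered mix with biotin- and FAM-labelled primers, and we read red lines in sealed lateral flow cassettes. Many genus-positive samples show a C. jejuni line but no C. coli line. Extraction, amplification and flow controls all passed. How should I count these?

A visual LAMP result depends on whatever chemistry produces the colour. When that is a pH indicator, a sluggish primer set can generate product in food extract while releasing too little acid to show it. Such assays need checking target by target in spiked food, with a second readout for doubtful negatives.

Your red lines form when the strip captures labelled product from a buffered reaction. Acidification plays no part, so that concern gives you no reason to retest. Tabulate the results in the ordinary way.

First, score each cassette according to the kit instructions. Count the samples you describe as C. jejuni detected and C. coli not detected. Next, give separate rows to samples with both species, C. coli alone, the genus alone, and no target. For each species, divide the positives by the number of samples with valid results and add a 95% Wilson confidence interval. Finally, state the portion size, enrichment conditions and the kit's detection limit, so that readers know what a negative means.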